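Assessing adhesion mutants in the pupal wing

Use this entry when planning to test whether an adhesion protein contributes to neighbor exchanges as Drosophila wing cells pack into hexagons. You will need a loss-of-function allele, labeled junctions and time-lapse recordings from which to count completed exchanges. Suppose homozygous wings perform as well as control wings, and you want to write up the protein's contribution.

1. State only that exchanges can finish with every cell mutant. In the pupal retina, animals lacking Roughest appear to rearrange their cone cells normally, yet loss from only the pair gaining contact causes a sizeable minority to fail. This isn't established for the wing, but homozygous wings lack the genotype boundaries needed to check.

2. Induce marked clones homozygous for your allele. These put mutant and wild-type cells side by side.

3. Note the genotypes of each four-cell group and the cells bordering it. In the eye, Roughest loss from both enclosing pigment cells disrupts most clusters.

4. File groups according to whether mutant cells are parting, meeting or bordering, and whether one or both of a pair are mutant. Merging these categories would weaken a defect confined to one.

5. Count failures after wild-type groups in that wing have rearranged, which controls for timing.

6. Use groups that are entirely mutant, border included, as the reference, since they represent uniform loss. If a mixed category has a higher failure fraction, report an effect that the homozygous wing conceals.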